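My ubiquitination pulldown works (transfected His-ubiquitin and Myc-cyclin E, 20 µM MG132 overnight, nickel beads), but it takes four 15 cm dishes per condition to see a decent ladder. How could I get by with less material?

My first change would be to shorten the MG132 treatment to 4 to 6 hours at 10 to 20 µM. Overnight treatment kills many cells and suppresses translation, so you are probably losing material. In some cells, long, high-dose treatment can also lower transgene mRNA, even from a CMV promoter, leaving less tagged protein to pull down. With the changes below, one 10 cm dish per condition is a reasonable target.

- Use HEK293T if you can, with about 4 µg His-ubiquitin and 2 µg cyclin E plasmid per dish, and harvest at 36 to 48 hours, including loose cells.
- Lyse directly in 1 mL of 6 M guanidine hydrochloride, phosphate buffer at pH 8 and 10 mM imidazole, then sonicate. This stops deubiquitinases and recovers insoluble conjugates.
- Bind to 30 to 50 µL of nickel beads for 3 hours. Wash with guanidine buffer, then 8 M urea, because guanidine precipitates with SDS.
- Elute in 40 µL of sample buffer with 250 mM imidazole and load it all. Use an 8% gel, wet transfer and a high-sensitivity substrate for the Myc blot.

Compare one dish at 5 hours with one treated overnight, keeping a control without His-ubiquitin, since unmodified cyclin E can stick to nickel. Blot TCA-precipitated inputs for Myc too, to see whether the longer treatment is costing you expression.

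If the ladder is still weak, coexpress CDK2 and FBXW7 to drive cyclin E phosphorylation and ubiquitination, provided you aren't testing another ligase. For endogenous ubiquitin, TUBE beads are a good alternative.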